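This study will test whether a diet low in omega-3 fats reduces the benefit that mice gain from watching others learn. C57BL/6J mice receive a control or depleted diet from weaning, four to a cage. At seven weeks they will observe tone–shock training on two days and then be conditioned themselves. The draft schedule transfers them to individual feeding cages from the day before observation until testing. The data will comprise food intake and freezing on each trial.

The feeding cages would leave observers alone before and between observation sessions. In C57BL/6J mice, isolation beginning only 24 hours beforehand can weaken subsequent fear acquisition. Treating both diets alike does not solve this, because a smaller benefit in control-fed mice leaves less for the diet to reduce. The plan therefore changes the schedule.

1. Observers will remain with their established cagemates, apart from demonstrators, including overnight between sessions. Intake will be recorded per cage, with individual measurements postponed until after conditioning.
2. Within each diet, cages will be randomized to paired, unpaired or tone-only demonstrations. A pilot will identify a conditioning shock that keeps freezing below ceiling.
3. Groups will move intact to clean cages 24 hours before starting. Every observer will receive five minutes in the chamber with one two-second, 0.5 mA priming shock.
4. On both days, observers will watch two demonstrators receive ten trials at 120-second intervals, while waiting cagemates stay outside the room.
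5. Following the last demonstration, each observer will wait alone for about 15 minutes, then receive five tones and five pairings.
6. Blinded scorers will calculate freezing as 100 × time immobile / time scored, using 30 seconds for tones alone and 28 preshock seconds for pairings. Trials 7–10 will measure direct acquisition, the primary outcome. Trials 1–6 will measure socially acquired fear.
7. A mixed model will include diet, demonstration type and their interaction, with cage as a random effect. The primary contrast is the paired minus tone-only difference on the depleted diet, less that difference on the control diet. Substituting unpaired controls will assess the associative component.

The housing precaution rests on sparse evidence from young mice in mixed cages, and may not transfer to other ages, groupings or strains. Isolation might also affect conditioning generally. Crossing housing with demonstration type in the pilot would help distinguish these possibilities.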